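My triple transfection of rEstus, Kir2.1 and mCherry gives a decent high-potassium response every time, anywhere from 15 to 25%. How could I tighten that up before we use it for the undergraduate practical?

A response of 15 to 25% every time is already good enough for a practical. Some spread is normal with three plasmids, because each cell gets a different amount of Kir2.1, so I'd keep the transfection as it is.

For consistency across benches, transfect one batch, split it onto the class dishes the next day, and image at 48 hours. Give everyone the same solutions, and have them add an equal volume of high-potassium saline so that it mixes quickly.

Have students choose about ten moderately red cells before seeing the response, subtract background, and average the percentage changes. Include a normal saline addition as a control, and tell them to expect dimming, or they may mistake the result for bleaching.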